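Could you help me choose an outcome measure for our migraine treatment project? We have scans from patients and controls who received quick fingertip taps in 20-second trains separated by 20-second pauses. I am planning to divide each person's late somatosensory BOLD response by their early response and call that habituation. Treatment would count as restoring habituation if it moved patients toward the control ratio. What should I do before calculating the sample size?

First establish what your ratio measures. Successive taps leave undershoots that add together, so a treatment that merely deepened them could seem to restore habituation.

Baseline your existing curves to the four seconds preceding each train. Extract mean percent change for the transient (4–6 s), sustained response (12–20 s), and post-train offset (26–30 s). Fit `sustained ~ group + transient + offset`, and compare patients with controls having similar offsets. If the gap disappears, don't build your calculation on a habituation deficit. Don't declare habituation normal either, since adjustment can remove real effects.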